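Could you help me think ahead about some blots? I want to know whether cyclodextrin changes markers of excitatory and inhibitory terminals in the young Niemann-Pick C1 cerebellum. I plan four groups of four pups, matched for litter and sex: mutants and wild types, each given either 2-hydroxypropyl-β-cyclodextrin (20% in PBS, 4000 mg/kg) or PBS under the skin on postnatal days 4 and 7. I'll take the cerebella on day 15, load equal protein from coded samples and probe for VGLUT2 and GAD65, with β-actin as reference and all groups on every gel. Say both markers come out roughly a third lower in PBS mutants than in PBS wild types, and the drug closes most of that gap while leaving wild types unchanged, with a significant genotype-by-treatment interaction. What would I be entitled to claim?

Let's draw the four groups and ask what else could produce that pattern. Handling and injecting pups is stressful, and early stress can affect cerebellar development. But every pup gets the same injections on the same days, so a shared effect drops out of our comparisons. For stress to create the genotype gap, two brief injections would have to lower both markers by a third, selectively in mutants, and still show eight days later. That is unlikely, and even then the drug comparison would be between equally handled mutants.

Now we look at what the bands measure, which is marker protein relative to actin across the whole cerebellum. Could the denominator be moving? Actin would have to rise by about half per unit of protein to mimic a one-third fall, and then return with treatment. With equal protein loaded, we would see that in the actin bands. Day 15 also precedes the major Purkinje cell loss, so a change in tissue composition that large is improbable.

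The remaining question is how far we can get from protein to terminals. Less VGLUT2 or GAD65 could mean fewer terminals, less protein in each, or altered maturation. VGLUT2 in particular comes from climbing fibres, some mossy fibres and immature parallel fibres at this age. A homogenate cannot separate these, but your question is about markers, so that limits the wording without undermining the result.

We would be entitled to say that mutant cerebella have about a third less of these excitatory and inhibitory presynaptic markers at day 15, and that early cyclodextrin largely normalizes both, with no detectable effect in wild types. The interaction directly supports the drug acting differently in the two genotypes. Claims about restored synapse number, transmission, lasting benefit or direct drug action within the brain would need separate measurements.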